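In at least one mouse cell line, non-cleavable NEDD8 fused directly to GFP's N-terminus accumulates when its degradation is blocked, but gains about fivefold less fluorescence per unit of accumulated protein than an unstable GFP reporter rescued by its stabilizing ligand. Reading flow cytometry as a measure of protein abundance can therefore make you dismiss a real degradation pathway. Proteasome inhibitors raise fluorescence only slightly, and the autophagy inhibitor 3-MA doubles or triples the protein with no detectable rise in fluorescence.

The dimness depends on the direct junction between NEDD8 and GFP. Impaired GFP folding or chromophore maturation is the likely explanation.

1. By default, insert the eight-residue spacer SIINFEKL between non-cleavable NEDD8 and GFP. At similar protein levels, this gives a much larger fluorescence response to the ubiquitination inhibitor MLN7243 (10 µM for 2 h), and the reporter is still rapidly degraded without the drug. Full recovery of brightness is unproven, as is rescue by other spacer sequences. SIINFEKL is also an ovalbumin T-cell epitope, so allow for that in immune experiments.

2. Follow an existing direct fusion by GFP blot, expecting the intact protein near 36 kDa and free GFP near 28 kDa. This gives up the single-cell readout but catches accumulation that flow misses. Verify negative flow results by blot even with the spacer, since its benefit under proteasome or autophagy inhibition is unproven.

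3. Before relying on flow, run your reporter in your intended cells, in parallel with a known fluorescent, destabilized GFP whose degradation requires ubiquitination. For each, compare 10 µM MLN7243 with DMSO after 3 h. Split each sample between flow and a linear-range GFP blot, then divide fluorescence gained by protein gained. If intact fusion accumulates and the ratios are similar, use flow. If your reporter's ratio is severalfold lower, or it is mostly cleaved, use blots while you redesign the junction.

The deficit and the spacer's benefit hold in mouse EL4 cells. In E. coli, the direct fusion is as bright as free GFP, so bright bacteria cannot validate your reporter. The deficit is unproven in other mammalian cells, but allow for it there too. Build new reporters with SIINFEKL, and rely on blots until fluorescence tracks protein in your own cells.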